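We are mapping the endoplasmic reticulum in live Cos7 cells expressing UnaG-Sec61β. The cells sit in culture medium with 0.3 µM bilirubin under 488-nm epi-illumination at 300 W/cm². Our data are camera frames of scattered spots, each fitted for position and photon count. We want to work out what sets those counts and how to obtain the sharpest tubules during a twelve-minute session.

Photons accumulate until bilirubin oxidizes, for an average time of 1/k_off. At intensity I in W/cm², k_off ≈ 0.10I per second in air and 0.02I with oxygen scavenged. Your events therefore lengthen from about 33 to 170 ms, while bilirubin rebinding sustains blinking. Keeping oxygen wastes photons and lets illumination freeze cells.

Therefore, combine your bilirubin with freshly added glucose oxidase (560 µg/mL) and catalase (400 µg/mL) in phenol-red-free, high-glucose DMEM containing 2% w/v glucose and 75 mM HEPES, pH 8. Cells should outlast this dose by over three hours, but evidence is limited, so verify that organelles keep moving.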